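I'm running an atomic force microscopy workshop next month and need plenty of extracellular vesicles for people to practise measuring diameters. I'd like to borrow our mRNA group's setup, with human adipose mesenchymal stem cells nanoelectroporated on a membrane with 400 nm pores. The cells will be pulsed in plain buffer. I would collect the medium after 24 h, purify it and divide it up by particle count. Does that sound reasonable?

Yes, a 24 h collection suits your purpose, and particle count is the right way to share it out.

The harvest needs to be earlier when these cells receive plasmid and the vesicles are meant to deliver its mRNA. That cargo peaks about 8 h after poration and then falls rapidly while particles keep coming, which makes the first 16 h the default for delivery work. You are pulsing in plain buffer and measuring diameters, so you have no plasmid transcript to dilute. A vesicle released late is perfectly good for practising on.

You will still get the boost in yield, because nanoelectroporation causes a surge of particle release even without plasmid. Release is greatest at around 12 h, well inside your collection period.

Pulse the cells and incubate them at 37 °C in α-MEM with 2% exosome-depleted FBS. Take the medium at 24 h, clear it at 2000×g for 30 min, and use tangential flow filtration and size exclusion at 4 °C. Then count the particles and give each workshop station an equal share.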